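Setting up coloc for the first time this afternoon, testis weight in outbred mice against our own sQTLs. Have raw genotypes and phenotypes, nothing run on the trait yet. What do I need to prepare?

You need a testis weight GWAS first, since coloc compares two sets of regional summary statistics. That may take most of the afternoon.

Check the phenotype for entry errors and skew, and assemble age, batch and body weight as covariates. Adjusting for body weight targets relative testis size, so run it both ways. In PLINK, reasonable starting filters are 95% call rate and minor allele frequency above 1%, or 5% with only a few hundred mice. Then fit a mixed model in GEMMA or GCTA, leaving the tested chromosome out of the kinship matrix. For Diversity Outbred mice, R/qtl2 is useful for founder effects. Set significance by permutations that respect relatedness.

Meanwhile, export the full nominal sQTL results for each junction, including nonsignificant SNPs. Both datasets need SNP ID, position, alleles, beta, standard error, allele frequency and sample size. Confirm that they share an assembly, since GRCm38 and GRCm39 are easily mixed, then align effect alleles and remove duplicates.

At each trait peak overlapping an sQTL, take all shared SNPs within about 1 Mb either side, widening if LD extends further. You may need to rerun the sQTL scan with a larger window. Build one list per dataset containing snp, position, beta, varbeta (the squared standard error), type = "quant", and either sdY or both N and MAF. Run check_dataset on each, then coloc.abf per junction.

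Keep p1 and p2 at 1e-4, start p12 at 5e-6, and use the sensitivity function to see how much that choice matters. H4 above 0.8 is the usual support for a shared variant, while high H3 favors separate ones. For multiple signals, use coloc.susie with LD from your own genotypes. If the same mice supplied both datasets, treat H4 cautiously, because coloc assumes independent samples.

Always plot both signals together and check that the lead SNPs survived the merge, as losing one can change the answer. If testis weight at a peak shifts only in one homozygote class, additive coding dilutes the signal, so rescan with recessive coding for each allele and give coloc.abf those statistics if the peak is stronger.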